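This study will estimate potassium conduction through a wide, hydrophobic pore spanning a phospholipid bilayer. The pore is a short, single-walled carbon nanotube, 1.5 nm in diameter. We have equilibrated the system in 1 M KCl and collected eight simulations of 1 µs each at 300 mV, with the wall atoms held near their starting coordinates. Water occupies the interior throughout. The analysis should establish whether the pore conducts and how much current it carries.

The standard analysis counts crossings with the pore held in place, which can overstate conduction if the restraints prevent a movement needed for drying. That happens in proteins whose inner helices must approach one another and rotate hydrophobic side chains inward. Our wall is a stiff covalent cylinder with no such moving parts, so holding it suppresses no closing motion. We will therefore use the existing trajectories, calculate potassium current as I = Ne/t from N net crossings in time t, and report the mean and standard error across replicas.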